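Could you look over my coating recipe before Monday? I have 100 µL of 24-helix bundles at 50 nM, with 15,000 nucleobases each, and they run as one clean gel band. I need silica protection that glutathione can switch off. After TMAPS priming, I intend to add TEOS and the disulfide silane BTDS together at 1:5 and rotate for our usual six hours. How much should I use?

A coating can behave like its minor ingredient. TEOS probably forms an uncleavable network before much of the slower BTDS joins, so your blend may resist glutathione. Leave TEOS out, and compensate with dose and time, because six hours of BTDS will not protect the bundles.

1. Multiply concentration, volume and nucleobases per bundle. You have 75 nmol of nucleobases.
2. Prime with a sixfold excess of TMAPS, or 450 nmol.
3. Add undiluted BTDS at 125-fold excess, about 9.4 µmol, and rotate for four days.
4. Hold portions with and without fresh 10 mM glutathione for three hours, then wash.
5. Move them into magnesium-free Tris-acetate-EDTA for at least three hours, beside bare and TEOS-coated bundles, and run a gel.

Only the bare and reduced BTDS bundles should fall apart. If the unreduced ones fail too, increase dose and time. The evidence against blends is narrow and other labs report mixed outcomes, so put a little of your original mixture through the same test.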